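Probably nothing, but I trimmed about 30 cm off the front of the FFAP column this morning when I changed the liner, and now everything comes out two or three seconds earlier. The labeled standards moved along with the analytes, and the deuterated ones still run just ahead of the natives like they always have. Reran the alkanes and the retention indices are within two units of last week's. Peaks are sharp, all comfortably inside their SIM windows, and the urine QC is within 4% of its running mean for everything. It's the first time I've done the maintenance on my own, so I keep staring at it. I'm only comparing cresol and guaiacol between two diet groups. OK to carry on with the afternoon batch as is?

Yes, carry on with the afternoon batch as is. A slightly shorter column gives slightly earlier peaks, and two or three seconds is just what you'd expect from a 30 cm trim.

You've already made the checks that matter:

- The labeled standards moved with the analytes and the retention indices held, so the selectivity hasn't changed. Deuterated compounds normally run just ahead of their natives.
- The peaks are sharp, which points to a clean cut and a properly installed column and liner. Phenols tend to tail when any of those is wrong.
- Everything is comfortably inside its SIM window, so you aren't losing any peak area.
- The urine QC is within 4% of its running mean, so your calibration still holds in real matrix.

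There's no need to recalibrate or move the windows. Your cresol and guaiacol results rest on area ratios to the labeled standards, so this afternoon's numbers will be comparable with those from before the trim. Run your usual blanks and QCs, with the two diet groups mixed through the sequence as in any batch.

Put the liner change, the length removed and the new retention times in the instrument log. Trims add up, and a running total makes it easy to keep the column length in the software right and to see when the windows will eventually need moving. Save today's QC chromatogram too, as a handy reference for how things should look after maintenance. You did the job properly.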